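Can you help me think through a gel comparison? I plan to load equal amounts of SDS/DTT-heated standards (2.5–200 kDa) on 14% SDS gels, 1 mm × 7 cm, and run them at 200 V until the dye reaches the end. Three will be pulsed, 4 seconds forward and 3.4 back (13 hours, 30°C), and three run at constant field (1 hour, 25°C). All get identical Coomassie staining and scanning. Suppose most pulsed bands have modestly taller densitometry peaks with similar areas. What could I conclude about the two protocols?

I'll start by checking that the runs are comparable. Each 7.4-second cycle gives 0.6 seconds of net forward travel, or about 8% of the constant rate. That predicts a little over 12 hours to match a one-hour run, so 13 hours to the same dye position makes sense. A taller peak with the same area is a narrower peak, and similar areas argue against unequal loading, staining or protein loss.

My first worry is diffusion. Thirteen times longer means roughly 3.6 times the diffusive spread, which would matter if diffusion set most of the band width. But a 14% gel strongly restricts SDS-coated proteins, especially large ones, and width also depends on stacking and gel irregularities. The smallest peptides could well broaden or partly escape. For most bands, though, the supposed result settles it: diffusion lowers peaks, so it cannot have produced taller ones, and any narrowing has occurred despite it.

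I also wonder whether the bands could be narrower simply because they travelled less far, or because the gel ran warmer. Stopping at the same dye front limits the first possibility, although field reversal can change the mobility of individual proteins, and the scans will show whether it did. Five degrees changes viscosity by roughly 10%, affecting migration and diffusion together, so I wouldn't expect much sharpening from that. Temperature and duration are also part of the protocols being compared, so they matter mainly for explaining the mechanism.

I would conclude that the pulsed protocol, as run, gives modestly sharper, more concentrated bands for most of these standards, with similar recovery, at the cost of thirteen times the run time. To claim better resolution, I would divide the spacing between neighbouring bands by their widths in the same scans. To credit field reversal specifically, I would add a constant-field run at 30°C and a slow, low-voltage one, but the practical comparison stands without them.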